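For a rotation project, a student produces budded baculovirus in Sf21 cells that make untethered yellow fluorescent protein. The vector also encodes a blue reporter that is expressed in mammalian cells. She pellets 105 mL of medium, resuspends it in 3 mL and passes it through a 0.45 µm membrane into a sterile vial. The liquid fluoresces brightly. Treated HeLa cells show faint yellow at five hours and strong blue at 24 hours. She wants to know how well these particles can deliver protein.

**Do the bright vial and blue cells show that the stock is sound?**

No. Escaped protein still fluoresces, and blue reports only DNA delivery.

**Which step should she change?**

Filtering the concentrate can greatly weaken protein delivery while sparing titre. She should filter the medium before pelleting, then rely on aseptic handling and a contamination check.

**How can she test this explanation?**

She should split fresh concentrate, filter half and give cells matching, non-saturating transducing doses. Reduced yellow with equal blue reveals lost cargo.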